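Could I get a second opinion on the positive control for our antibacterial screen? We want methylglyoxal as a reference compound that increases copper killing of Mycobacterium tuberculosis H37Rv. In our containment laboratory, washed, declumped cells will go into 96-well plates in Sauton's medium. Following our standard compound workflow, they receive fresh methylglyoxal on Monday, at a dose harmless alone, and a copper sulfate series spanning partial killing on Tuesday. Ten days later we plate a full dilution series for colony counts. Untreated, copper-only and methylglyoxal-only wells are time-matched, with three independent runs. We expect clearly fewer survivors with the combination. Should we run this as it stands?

The comparison itself is sound. Declumping limits counting errors, the copper series should leave room to see extra killing, and matched single treatments separate sensitisation from simple toxicity. Citrate and asparagine in Sauton's medium bind copper, but a range already giving partial killing in that medium allows for this.

The medium matters differently for methylglyoxal. Asparagine, supplied as the nitrogen source, also provides a large pool of amino groups with which this reactive dicarbonyl can combine. Meanwhile, living cells detoxify methylglyoxal, and a dose harmless alone is likely to be one they can clear. A solution that is fresh on Monday may thus be substantially depleted before copper arrives on Tuesday.

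The schedule would still work if the sensitising injury outlasted the compound. Some protein adducts do persist, and this organism grows slowly. However, reactions with thiols, a plausible route to weakening copper defences, are largely reversible. A day also gives the cells time to repair damage and induce stress responses, which might even improve copper tolerance. The ten-day incubation cannot restore an overlap that never occurred, and the methylglyoxal-only wells would look healthy whether the compound persisted or vanished.

There is consequently a substantial risk that the combination will kill no more than copper alone, even if methylglyoxal can sensitise these cells. This is an inference from its chemistry, since its lifetime in these wells is unknown, but it is enough to make the schedule unsuitable for an untested positive control.

The plan should change so that fresh methylglyoxal and copper are added together on Tuesday. Qualify that version in one small run, with the Monday addition alongside and the existing controls retained, and adopt it as the reference once it clearly lowers colony counts.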